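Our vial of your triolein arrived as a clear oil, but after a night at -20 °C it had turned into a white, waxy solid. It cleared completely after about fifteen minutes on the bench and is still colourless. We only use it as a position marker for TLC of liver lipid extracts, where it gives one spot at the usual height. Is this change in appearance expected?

Yes, this is expected. Triolein melts at around 5 °C, so it sets to a white, waxy solid in the freezer and clears again at room temperature. Freezing does it no harm, and with a single spot at the usual height, yours is fine to use as a TLC marker.

Keep it tightly capped at -20 °C, protected from light, and let the vial reach room temperature before opening so that moisture doesn't condense inside.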